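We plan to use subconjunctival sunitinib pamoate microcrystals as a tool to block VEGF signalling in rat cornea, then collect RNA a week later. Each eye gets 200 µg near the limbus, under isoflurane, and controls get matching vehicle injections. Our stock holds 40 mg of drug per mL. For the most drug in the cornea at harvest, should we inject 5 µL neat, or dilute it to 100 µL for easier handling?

The injection itself could alter gene expression, but your vehicle controls account for that.

Dilution does more than ease handling, because it changes how widely the undissolved material lies. A deposit that must last for days is losing drug to the surrounding circulation all the while, and thinning it out probably lets more vessels draw on it. In your rats, 100 µL would carry crystals under a broad sheet of conjunctiva, rich in blood and lymph vessels, and might partly leak out. You could be left with weak inhibition at harvest and decide that your genes don't depend on the pathway.

Use the 5 µL. Although the cause is unproven and the evidence sparse, a concentrated injection of these crystals can deliver several times more than a dilute one at equal dose. That applies to the retina, and for rat cornea you can provisionally expect about threefold at a week. Keep your anterior placement, use a microsyringe with little dead space, and resuspend just before each loading. Beforehand, expel a few doses into tubes and assay them to confirm that 200 µg comes out.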